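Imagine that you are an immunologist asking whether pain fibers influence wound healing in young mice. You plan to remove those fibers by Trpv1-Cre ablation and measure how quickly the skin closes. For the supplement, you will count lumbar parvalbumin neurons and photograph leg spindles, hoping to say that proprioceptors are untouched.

Counts like these come from sampling ganglia that mostly serve the leg. But the proprioceptors that Trpv1-Cre reaches in mice supply the back and contact median column motor neurons, so your supplement could look perfect without them. Cross in a reporter first. At your study age, look for labeled parvalbumin cells in thoracic and lumbar ganglia and labeled VGLUT1 boutons in both motor columns. If you find them, start comparing erector spinae endings, median column boutons and T6-T9 counts with littermates. Totals alone may hide a loss, so examine all three before you write "untouched."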